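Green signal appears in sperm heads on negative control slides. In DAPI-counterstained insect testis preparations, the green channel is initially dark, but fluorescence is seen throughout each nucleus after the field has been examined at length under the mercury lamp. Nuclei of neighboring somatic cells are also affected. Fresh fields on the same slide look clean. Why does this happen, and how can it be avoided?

This is almost certainly DAPI photoconversion. Prolonged UV exposure from the mercury lamp converts some DAPI into a form that is excited by blue light and emits green. That explains why both sperm and somatic nuclei are affected, and only in fields already examined. Autofluorescence, bleed-through or nonspecific antibody binding would be present from the start.

To avoid it, find and focus on the tissue with phase contrast or DIC, then capture green and any red channel first and DAPI last. For z-stacks, finish the other channels before starting DAPI. Reduce the UV with a neutral density filter, close the shutter between exposures, and narrow the field diaphragm to spare adjacent tissue.

If it persists, stain with less DAPI, around 0.1 to 0.5 µg/ml for 5 to 10 minutes, wash well, and use a DAPI-free mountant. Glycerol-rich media favor conversion, so changing mountant may help. Hoechst also photoconverts, making a far-red DNA stain such as TO-PRO-3 the better fallback.

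To confirm the cause, photograph a fresh control field in green, expose it through the DAPI filter for a minute or two, and photograph it again at identical settings. The nuclei should have brightened. Existing slides remain usable in unexposed areas, but retake any images showing green nuclear signal after prolonged DAPI viewing.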